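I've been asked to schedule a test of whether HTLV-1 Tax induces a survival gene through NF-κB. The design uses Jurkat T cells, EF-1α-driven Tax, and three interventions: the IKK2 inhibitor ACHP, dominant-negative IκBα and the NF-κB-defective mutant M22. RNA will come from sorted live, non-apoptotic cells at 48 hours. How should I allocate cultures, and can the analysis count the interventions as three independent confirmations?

Most people would worry about RNA from dying cells, but the sort takes care of that. What bothers me is that all three arms work through one event. Errors arising there will be correlated, and replication won't average them away. It's like resampling a flawed sequence alignment and getting ever more confident of the wrong bacterial genus.

My equivalent of the flawed alignment is that switching off NF-κB can destabilise Tax in T cells. Any of these interventions can lower the protein while the promoter keeps working and the mRNA hardly moves. I could report triple confirmation of NF-κB dependence having merely removed the inducer three ways.

So I can't count them as independent, and spare cultures should go towards matching Tax. Published experience is uneven, so I'll book a pilot with a linear-range Tax blot, and split every later harvest between protein and RNA. If Tax holds steady, the simple comparison stands. If it drops, each replicate gets an uninhibited series of decreasing wild-type plasmid at constant total DNA.

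For each blocked sample, I'll calculate (observed fold change − 1) / (expected fold change at that Tax level − 1), unless expected induction is near baseline. A value near one means Tax loss could explain the result. I'll claim an additional NF-κB role only for values well below one.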